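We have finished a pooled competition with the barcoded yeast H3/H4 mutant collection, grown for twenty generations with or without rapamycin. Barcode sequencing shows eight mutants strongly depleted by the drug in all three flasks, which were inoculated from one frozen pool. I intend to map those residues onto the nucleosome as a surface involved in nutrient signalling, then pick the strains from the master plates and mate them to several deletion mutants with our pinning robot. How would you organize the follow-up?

The standard route is to trust hits that agree between flasks and confirm them from the master plates, but all those cells descend from the same library stocks. A barcode reports the fitness of the entire strain, including any secondary mutation or genome doubling. The robot won't protect you either. A diploidized strain passes marker selection and mates, and the poor spore survival of the resulting triploid can look like a genetic interaction on the final plate.

Put most of your effort into new strains, since even a large effect can disappear or become more severe when an allele is remade.

1. Before pinning, stain the eight stocks and the library control for DNA and run them on a flow cytometer with known haploids and diploids. Keep any diploid out of the crosses.
2. If you want a fast preview, put each mutant plasmid into a haploid missing both H3-H4 loci and evict the covering wild-type plasmid. Copy number can alter the response, so retain candidates that test negative.
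3. Integrate each marked cassette into a clean haploid carrying a different marker at one H3-H4 locus and normal genes at the other. Select the new marker, look for loss of the old, and confirm with flanking PCR and sequencing.
4. Cross to bring in the second H3-H4 deletion and then your chosen deletions. Make a wild-type cassette strain in parallel by exactly these steps.
5. Confirm that the products are haploid, freeze them early, and measure growth of several independent isolates with and without rapamycin.
6. Place a residue on your structural map once its sensitivity reappears and travels with the allele in tetrads. List the others as library strains depleted in the pool.

There is no dependable estimate of how many hits will change, so your reconstructions are the test. A disagreement alone won't prove the pool wrong or point to ploidy, because background and histone dosage may differ too.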